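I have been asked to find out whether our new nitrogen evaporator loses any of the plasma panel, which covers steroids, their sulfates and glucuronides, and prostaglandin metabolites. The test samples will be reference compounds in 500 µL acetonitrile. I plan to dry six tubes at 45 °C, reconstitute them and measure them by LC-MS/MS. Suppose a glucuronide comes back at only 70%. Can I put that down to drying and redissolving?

What matters most is a reference that represents full recovery. I will put the same amount of each compound straight into the same final volume of reconstitution solvent, with no drying, and run it alongside the six tubes. Recovery is 100 times the mean area from the dried tubes divided by the mean reference area.

A low figure for this panel does bring sample pretreatment to mind. When spiked, charcoal-stripped plasma goes through protein precipitation and solid-phase extraction, adding phosphoric acid reduces recovery, while a short proteinase K digestion improves it. But my tubes hold only standards and acetonitrile. They contain no plasma, form no pellet and never meet a sorbent, so that problem has nowhere to occur.

The only handling that separates my samples from the reference is evaporation followed by reconstitution. The ordinary reading is therefore right. I will dry the six tubes as planned, compare them with the undried reference, and report a 70% result as a loss of about 30% during drying and redissolving.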